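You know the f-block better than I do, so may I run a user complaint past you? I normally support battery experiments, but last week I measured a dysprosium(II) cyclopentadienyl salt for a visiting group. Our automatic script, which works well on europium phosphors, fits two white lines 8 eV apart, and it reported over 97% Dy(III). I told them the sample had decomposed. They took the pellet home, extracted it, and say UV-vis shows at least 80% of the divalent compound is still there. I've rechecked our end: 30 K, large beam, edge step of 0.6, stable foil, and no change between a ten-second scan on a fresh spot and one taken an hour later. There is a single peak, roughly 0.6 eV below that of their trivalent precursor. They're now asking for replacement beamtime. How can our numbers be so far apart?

Most likely the script's assumption is wrong for this compound, and the sample was largely intact. Europium's 8 eV separation comes from adding a 4f electron. In tris(cyclopentadienyl) Dy(II) salts, the extra electron instead occupies a mainly 5d orbital, giving 4f9 5d1. The 4f count is the same as in Dy(III), so you expect a single white line within about 1 eV of the precursor's, just as you saw. Your script is effectively reporting 97% 4f9, which fits either oxidation state.

Your checks argue well against beam damage or energy drift, and decomposed material wouldn't regain its divalent UV-vis bands on extraction. Here is what I'd do:

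1. Tell the group promptly that you're withdrawing the decomposition diagnosis, because the europium model doesn't apply, and that their data are probably good.
2. Reprocess the sample and precursor with identical calibration and normalisation. Report the edge inflection and white-line positions, with uncertainties from repeat scans and the foil, and show the derivative and difference spectra.
3. Compare second derivatives of your existing L3 scans, early and late, using the same grid and light smoothing. A trivalent tris(cyclopentadienyl) precursor has a faint shoulder, seen as an extra minimum about 2 to 3 eV below the white-line maximum, that vanishes on reduction to 4f9 5d1. If their precursor shows it reproducibly and the sample lacks it at comparable noise, that supports predominantly Dy(II) in the beam. A weakened minimum suggests some Dy(III).
4. Don't convert the 0.6 eV shift or the missing shoulder into a percentage. Ligand changes can cause similar effects, so a fraction needs authentic standards for both the divalent compound and its decomposition product. Their UV-vis is the better purity estimate, though only semiquantitative, provided it was compared against fresh material.
5. If they have any sample left, offer a short slot to measure it before and after deliberate air exposure. A shift towards the trivalent position would support the assignment. See whether the shoulder appears too, and run a 1:1 mixture of intact sample and precursor to check that you can detect it when weakened. Failing that, calculated spectra for the two configurations would help.

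Full replacement beamtime shouldn't be needed, since the measurement appears to have worked and may be exactly the evidence for 4f9 5d1 that they want. I'd also put a warning in the script: the two-peak approach suits Eu, Yb, Sm and Tm, but other divalent lanthanides need their configuration checked first.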